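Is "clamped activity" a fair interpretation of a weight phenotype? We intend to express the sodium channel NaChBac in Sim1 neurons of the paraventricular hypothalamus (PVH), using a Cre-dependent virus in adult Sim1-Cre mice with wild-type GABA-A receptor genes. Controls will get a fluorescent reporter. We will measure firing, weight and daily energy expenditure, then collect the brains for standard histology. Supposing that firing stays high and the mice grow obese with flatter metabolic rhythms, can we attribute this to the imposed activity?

Yes, that is the appropriate reading. There is a similar-looking experiment in which it would be unsafe, namely deleting the GABA-A γ2 subunit from the adult mouse PVH. Those neurons first lose inhibition and depolarize, but apoptosis is abundant at eight weeks, and tissue loss follows by twelve. Altered signaling is then confounded with a lesion.

Your mice keep their γ2. You are adding NaChBac, which raises PVH firing without increasing cleaved caspase-3. Excitotoxicity is a likely, though unproven, explanation for death after the deletion, but even if it is correct, chronic excitation does not always kill. What matters for your interpretation is how neurons respond to the tool you are using.

Nor would the obesity or flat rhythms be a sign of hidden damage, since both occur without detectable apoptosis. Compare firing, weight and day–night energy expenditure with the reporter group, and include the ordinary cleaved caspase-3 stain and neuron counts in your histology. Keep your design, and describe the phenotype as an effect of holding PVH activity high.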